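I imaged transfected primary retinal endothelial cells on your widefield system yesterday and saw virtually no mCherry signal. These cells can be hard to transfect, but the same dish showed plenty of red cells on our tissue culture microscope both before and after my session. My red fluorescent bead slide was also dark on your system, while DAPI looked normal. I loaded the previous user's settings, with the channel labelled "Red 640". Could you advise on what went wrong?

You most likely imaged with the far-red channel. "Red 640" almost certainly means excitation at around 640 nm, intended for Cy5 or Alexa Fluor 647. mCherry excites best at about 587 nm and emits at about 610 nm, so it gives virtually nothing there. That would also explain the dark beads, and the red cells on your own microscope show that the transfection is fine.

Next time, choose the channel labelled mCherry, Texas Red or similar, with excitation around 560 to 580 nm and emission around 600 to 650 nm. A TRITC, Cy3 or RFP channel will also work, usually with somewhat less signal. Check that both the light source and the filter cube change, as inherited settings can keep the old filter position.

Start with your bead slide, which should light up immediately. Then focus on your cells in transmitted light and try 100 to 300 ms at low to moderate power, with the display autoscaled. For dim cells, 2 × 2 binning and phenol red-free medium help, and an untransfected dish will show you the autofluorescence level. Save the configuration under your own name once it works.

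If the beads stay dark, look for yellow-green light at the sample by holding a piece of paper above the objective. No light points to the source, shutter or excitation filter, while light without an image points to the emission side. In either case, ask us to check it while you are at the microscope. It is worth rebooking soon, as transient expression fades. If you can't get a slot within a day or two and don't need live cells, fix them in 4% formaldehyde for 10 to 15 minutes and keep them in PBS at 4 °C in the dark, which preserves mCherry well.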